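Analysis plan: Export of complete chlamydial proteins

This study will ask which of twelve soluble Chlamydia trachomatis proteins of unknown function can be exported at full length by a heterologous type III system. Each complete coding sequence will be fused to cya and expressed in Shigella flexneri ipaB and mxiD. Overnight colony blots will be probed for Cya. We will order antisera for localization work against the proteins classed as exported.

The natural first pass is to sort the proteins by whether they give a halo. We will accept ipaB-only halos, but defer judgment on blank colonies. Among amino-terminal fusions of putative inclusion membrane proteins, most that lack halos are nonetheless secreted by Shigella in liquid. The yield of retesting full-length proteins has yet to be established, but an overlooked substrate would lose its place in the follow-up, so we will take the precaution.

Each halo-negative construct will be cultured in both strains and harvested during exponential growth. We will immunoblot the cells and the medium, concentrated 25-fold relative to the cells, for Cya. A valid run requires detectable fusion, cAMP receptor protein confined to the cells, IpaD in the ipaB medium, and no fusion in the mxiD medium. Other runs will be repeated.

Release will be assessed in proportion to expression, with a bare trace of a very plentiful protein treated as negative. Antisera will be ordered for proteins showing clear ipaB-specific export in either assay.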